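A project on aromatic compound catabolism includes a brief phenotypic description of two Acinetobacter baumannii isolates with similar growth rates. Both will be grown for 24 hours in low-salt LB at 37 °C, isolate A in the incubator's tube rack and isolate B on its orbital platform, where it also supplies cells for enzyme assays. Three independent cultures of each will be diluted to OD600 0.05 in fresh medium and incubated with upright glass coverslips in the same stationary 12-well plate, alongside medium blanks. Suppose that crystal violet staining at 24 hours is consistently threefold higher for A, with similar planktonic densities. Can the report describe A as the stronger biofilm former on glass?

Crystal violet reports how much stainable material remains on the coverslip after washing, so the threefold difference could arise from anything that makes one inoculum attach or accumulate more readily. The blanks account for dye held by glass and medium, and the shared plate gives both isolates essentially the same assay conditions. Similar growth rates and final planktonic densities make a simple growth advantage unlikely.

The cells do not enter that plate with the same history, however. A spends 24 hours standing in a rack, while B is shaken. A static A. baumannii culture develops steep oxygen gradients and can form a pellicle and a ring of attached cells at the surface. These conditions can change the expression of pili and matrix, and enrich for adhesive variants. A may therefore arrive already aggregated and primed to stick, while B arrives as dispersed, well-aerated cells. Diluting to the same OD600 matches turbidity but leaves those differences in place, and clumps make even the match in cell number uncertain.

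You might expect another 24 hours in fresh medium to erase that history. But growth from an OD of 0.05 allows only around five or six doublings, and attachment begins early, so a head start can persist in the final biomass. Any heritable variants enriched in the static tube would persist too. I cannot say how much of the difference this explains, but a threefold effect is plausible. Your three independent cultures cannot settle it, because every A replicate was static and every B replicate was shaken.

The report should not yet call A the stronger biofilm former, since there is a real risk that the difference reflects preculture conditions. Grow both isolates side by side on the orbital platform, in matching vessels and volumes, and repeat the same assay. If A still stains more heavily, the description is justified for those conditions.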